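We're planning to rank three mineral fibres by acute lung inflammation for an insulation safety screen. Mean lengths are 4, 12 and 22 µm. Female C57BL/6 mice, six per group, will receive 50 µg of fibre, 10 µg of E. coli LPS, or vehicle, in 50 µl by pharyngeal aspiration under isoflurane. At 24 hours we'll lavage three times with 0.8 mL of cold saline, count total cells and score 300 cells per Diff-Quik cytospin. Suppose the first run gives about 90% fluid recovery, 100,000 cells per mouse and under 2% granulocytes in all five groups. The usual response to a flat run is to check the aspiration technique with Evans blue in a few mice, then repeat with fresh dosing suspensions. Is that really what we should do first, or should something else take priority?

The LPS group tells us most. In C57BL/6 mice, 10 µg in the lung should give a large, mainly neutrophilic influx at 24 hours, so a flat result means the assay failed and we can't yet say anything about the fibres.

Let's start in the dosing tube. Fibres can settle, clump or stay in the tip, and the longest might lodge in the upper airways, but none of that would silence a separate LPS solution. The LPS could be degraded or wrongly diluted, although we would then also need all three fibres to be inactive or undelivered. That is possible, and fresh preparations address it.

Next the dose sits at the back of the tongue, where it can be inhaled, swallowed or expelled through the nose. If anaesthesia is too light or the tongue is released early, every treatment can end up in the stomach, where these doses would do little to the lung. This one fault would explain all five groups.

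If the dose did arrive, could we have missed the response? The strain responds well to LPS, brief isoflurane would not abolish that, and 24 hours is a suitable time. Could the cells have stayed in the lung? With 90% recovery and a typical resting yield of 100,000 cells, the lavage appears to be sampling the airspaces properly. We could lose cells in the spin or misread them on the slide, but general losses wouldn't selectively remove nearly every neutrophil, and poor staining wouldn't flatten the total count. Both measurements point to uninflamed lungs.

So the usual response is the right one, and I'm confident of that order, although swallowing remains only the likeliest cause. We should give Evans blue to a few mice with the same operator, volume and anaesthesia, and look for it in both lungs and the stomach. Once it reliably reaches the lungs, we repeat with fresh fibre suspensions and fresh LPS.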